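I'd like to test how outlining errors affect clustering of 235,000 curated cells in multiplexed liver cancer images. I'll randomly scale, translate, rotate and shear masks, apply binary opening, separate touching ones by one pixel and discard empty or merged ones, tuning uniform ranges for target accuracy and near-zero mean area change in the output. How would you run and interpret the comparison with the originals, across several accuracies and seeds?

I would run a paired comparison on the same cells and plot clustering agreement against achieved mask accuracy. A decline below the agreement between repeat runs on the originals measures the cost of outlining errors.

Use perhaps five accuracy levels with five mask seeds each, retaining cell IDs. Re-extract intensities and keep the transformation, neighbour count and clustering resolution fixed. Cluster each dataset under several seeds, including the originals, to establish ordinary run-to-run variation. Report the adjusted Rand index, nearest-neighbour overlap and per-cluster F1 after matching labels.

Discarding masks could alter clustering simply by changing which cells are present. Reclustering the originals on each run's survivors removes that difference, and reporting losses by cell type shows who disappeared. Because you tune area change on the final output, overall shrinkage from opening and separation is already controlled.

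Expect agreement to fall with accuracy, as masks lose their own signal and collect their neighbours'. Closely related subtypes and small cells in crowded regions should suffer first, while distinct major lineages should persist longest.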